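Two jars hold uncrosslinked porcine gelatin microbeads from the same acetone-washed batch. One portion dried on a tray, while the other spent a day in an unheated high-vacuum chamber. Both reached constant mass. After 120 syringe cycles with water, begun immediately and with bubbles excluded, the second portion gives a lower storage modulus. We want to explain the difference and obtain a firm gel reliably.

Shear joins beads once their surfaces hydrate. As a rough model,

useful cycles ≈ cycle rate × (mixing time − hydration delay remaining when mixing starts).

High vacuum lengthens that delay even without heat, so equal cycle counts need not produce equal bonding. Weighing cannot reveal this.

Two remedies follow. Shorten the delay by air-drying for 24 hours at 25 °C, atmospheric pressure and about 25% relative humidity. For powder already vacuum-dried, let the delay expire during 60 minutes in water before mixing. This model is approximate, so confirm that soaking restores stiffness.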